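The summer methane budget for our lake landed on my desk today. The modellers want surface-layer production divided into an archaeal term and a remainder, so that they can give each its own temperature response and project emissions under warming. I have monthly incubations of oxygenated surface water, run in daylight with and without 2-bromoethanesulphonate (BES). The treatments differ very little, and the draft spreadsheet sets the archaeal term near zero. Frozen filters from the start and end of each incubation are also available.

The whole projection inherits that near-zero entry, so I should check what supports it. Someone subtracted the BES rate from the control rate. But that difference equals eM − S, where M is methanogenesis, e is the fraction blocked, and S is additional net production provoked by BES. In sunlit, oxygenated water, S can be several times the untreated rate, even without detectable methanogen activity. A substantial archaeal source could have been shut down and replaced inside those bottles. I have no proof that it was, but these rates cannot even give me a ceiling.

The filters come first. I will request mcrA and methanogen 16S rRNA genes and transcripts, with detection limits, starting with unamended samples. Convincing absence would justify a small archaeal term. Expression alongside a drop under BES would support a contribution but leave its size open.

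I cannot apply one correction across the summer, because stimulation varies within a lake. Meanwhile, the modellers get the control rates as total net production, with the split marked unresolved. I will ask them to run archaeal shares from low to high.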